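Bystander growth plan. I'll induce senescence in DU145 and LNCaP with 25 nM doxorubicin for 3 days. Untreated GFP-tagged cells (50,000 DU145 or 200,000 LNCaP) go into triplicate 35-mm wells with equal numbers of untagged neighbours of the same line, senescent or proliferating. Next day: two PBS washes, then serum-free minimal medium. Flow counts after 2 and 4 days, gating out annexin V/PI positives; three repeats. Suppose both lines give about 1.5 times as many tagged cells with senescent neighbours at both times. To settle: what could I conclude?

The tag restricts the count to untreated cells, which start at the same number in both arms. The main alternative to stimulation is that proliferating neighbours hold them back by taking space or nutrients. That would require competition to cut the tagged yield by a third by day 2. A 35-mm well offers roughly 9 cm², so total seeding is about 11,000 DU145 or 44,000 LNCaP cells per cm². Both leave room to grow, serum withdrawal slows expansion, and enlarged senescent cells also occupy space and consume medium. Competition should also intensify with time, whereas the ratio stays at 1.5. It is unlikely to be the main explanation, although tagged cells plated alone would provide a useful reference.

Doxorubicin released from the pretreated cells is another possibility. After a 25 nM exposure, replating, two washes and a medium change, little should remain, and its expected effect would be to reduce the tagged count.

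Unequal attachment or loss during washing could also create a fixed ratio. This is conceivable for loosely adherent LNCaP, but losing an extra third of the firmly adherent DU145 cells as well is much less plausible. A count just after the washes would show whether any gap already existed.

The supported conclusion is that, in both lines, doxorubicin-induced senescent neighbours favour the accumulation of viable untreated cells, giving about 50% more than proliferating neighbours do under these conditions. This is a positive bystander effect equivalent to roughly 0.6 of a doubling, established by day 2 and maintained, with similar net growth thereafter. The counts do not separate extra division from better survival, or secreted factors from contact. Those further claims would need EdU labelling alongside the death measurements, and conditioned medium or inserts, respectively.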